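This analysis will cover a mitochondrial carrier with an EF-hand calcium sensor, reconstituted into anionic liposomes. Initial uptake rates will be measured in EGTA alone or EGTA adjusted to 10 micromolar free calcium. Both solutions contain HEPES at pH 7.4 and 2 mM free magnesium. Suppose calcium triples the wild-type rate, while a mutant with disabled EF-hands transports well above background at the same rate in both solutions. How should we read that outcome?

The natural first analysis is to divide the rate with calcium by the rate without it, and here that is correct.

That ratio can deceive when calcium is the only divalent cation. With citrin in anionic liposomes and salt-free buffer, chelation can stop transport, and calcium restores it without any help from the sensor. Our two solutions, however, both hold 2 mM free magnesium. Adding 10 micromolar calcium changes free divalent cation by only half a percent. The mutant also remains active, so its flat response cannot be dismissed as the behaviour of a dead protein.

We will subtract uptake by protein-free liposomes and fit rates over the linear part of each time course. For each independent reconstitution, we will calculate the calcium-to-EGTA ratio for both proteins. We will then compare the log ratios between wild type and mutant and report confidence intervals.

No buffer change is needed. If the supposed pattern holds across reconstitutions, we will conclude that calcium stimulates this carrier about threefold through its EF-hand sensor.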